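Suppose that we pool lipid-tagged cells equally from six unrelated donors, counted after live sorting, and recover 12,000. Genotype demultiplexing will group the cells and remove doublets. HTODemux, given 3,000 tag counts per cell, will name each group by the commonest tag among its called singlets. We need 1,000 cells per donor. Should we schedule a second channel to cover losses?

Uneven viability is the usual worry, but the pool is balanced on live cells. A subtler one is that a classifier making occasional errors on abundant normal material can report many false anomalies, as when crystal screens mistake a protein's shifting loops for bound molecules. At this depth, HTODemux may indeed label good singlets as doublets, probably because of stray tags.

For that to reduce the yield, however, its doublet calls must decide which cells are discarded. Here genotypes decide. A cell miscalled by HTODemux stays in its genetic group and merely loses its vote on the group's name. The remaining singlets still point to the same tag.

Allowing roughly 10% for real doublets leaves about 1,800 cells per donor before routine quality filtering. Schedule one channel, and use HTODemux as planned.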